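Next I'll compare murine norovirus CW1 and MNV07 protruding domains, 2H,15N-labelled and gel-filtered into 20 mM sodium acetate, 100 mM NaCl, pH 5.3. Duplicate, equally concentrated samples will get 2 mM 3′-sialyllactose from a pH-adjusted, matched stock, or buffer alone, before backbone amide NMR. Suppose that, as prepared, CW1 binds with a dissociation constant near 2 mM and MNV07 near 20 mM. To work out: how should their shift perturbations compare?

Millimolar sugar binding is normally in fast exchange, so each affected amide gives one peak, displaced by the fraction bound multiplied by its full bound-state shift. With sugar well in excess of protein, that fraction is [L]/(Kd + [L]). At 2 mM sialyllactose, this gives 2/4, or 50%, for CW1 and 2/22, or about 9%, for MNV07.

Could pH 5.3 or incomplete dimerisation suppress binding and leave both spectra unchanged? That would require much weaker affinities than I have assumed, but these constants describe the proteins as prepared, so they already include any such effects. The matched, pH-adjusted stock also keeps pH changes from mimicking binding.

CW1 should therefore show perturbations roughly 5.5 times larger than MNV07 at corresponding residues, assuming similar bound-state shifts. The ratio is less than tenfold because CW1 is already half saturated. For illustration, an amide that moves 0.10 ppm at saturation would move 0.05 ppm in CW1 and about 0.009 ppm in MNV07. I expect a clear patch of shifted residues in CW1 and only slight movements in MNV07.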